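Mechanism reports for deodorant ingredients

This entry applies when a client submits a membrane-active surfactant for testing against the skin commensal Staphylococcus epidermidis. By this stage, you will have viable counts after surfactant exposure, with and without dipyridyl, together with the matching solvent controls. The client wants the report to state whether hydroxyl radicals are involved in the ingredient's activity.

1. Measure hydroxyphenyl fluorescein fluorescence in every condition, with unstained controls. Dipyridyl can be harmless alone yet increase radical signal, DNA breaks and killing during co-treatment.
2. Report absent rescue as inconclusive unless the signal fell in co-treated cells, because counts cannot demonstrate suppression.
3. Compare aerobic and anaerobic killing without chelator, which avoids the interaction. Undiminished killing means reactive oxygen is not required.
4. Check each ingredient and organism afresh, because published results are mixed and the reversal may not occur in yours.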